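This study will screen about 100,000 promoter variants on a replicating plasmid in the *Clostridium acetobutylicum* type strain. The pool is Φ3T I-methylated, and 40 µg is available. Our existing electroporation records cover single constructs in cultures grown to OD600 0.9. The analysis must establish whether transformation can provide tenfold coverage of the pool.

Coverage will be estimated using cells harvested at OD600 0.2–0.25, grown in fivefold more medium and washed twice in ice-cold anaerobic sucrose-phosphate buffer. Our denser preparations, at roughly 10³ transformants/µg, would leave many variants unsampled, whereas this approach may yield orders of magnitude more. Because outcomes vary among laboratories, we will first compare both preparations with a control plasmid, matching final cell concentration and recovery time. Efficiency will be colonies ÷ (µg DNA × fraction plated). We will commit the pool only if projected transformants comfortably exceed one million.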